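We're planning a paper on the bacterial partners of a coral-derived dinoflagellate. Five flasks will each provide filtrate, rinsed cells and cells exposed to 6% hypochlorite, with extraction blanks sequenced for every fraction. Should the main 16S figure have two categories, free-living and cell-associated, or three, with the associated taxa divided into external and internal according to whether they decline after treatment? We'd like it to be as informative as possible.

Most reviewers will ask first about kit contaminants in the low-biomass bleached samples, and your blanks cover that.

The harder issue is that the extra category rests on one response with several possible origins. A signal may weaken after surface stripping because its source was superficial, because the stripping went too deep, or because the source was both inside and out. A rule that recognises only the first will push things toward the outside.

In your figure, "external" would collect every bleach-sensitive taxon, potentially including the most intimate partner in the culture. A bacterium that resides within dinoflagellate cells can lose most of its share, from about a third of reads to under 5%, after this treatment. Damage to internal DNA is a possible reason, as is an abundant extracellular stage. We don't know how widespread the behaviour is, and five concordant flasks couldn't rule it out.

Use two categories, based on rinsed cells versus filtrate. Print the rinsed and bleached percentages beside each depleted associate and label it "closely associated, location unresolved". The legend should say that depletion fits surface attachment, an internal bacterium with an extracellular stage, or loss of internal DNA. Avoid "predominantly external". If one taxon is central to the paper, locate it by fluorescence in situ hybridization, with an antisense control and orthogonal confocal views, and confirm by electron microscopy if you can.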